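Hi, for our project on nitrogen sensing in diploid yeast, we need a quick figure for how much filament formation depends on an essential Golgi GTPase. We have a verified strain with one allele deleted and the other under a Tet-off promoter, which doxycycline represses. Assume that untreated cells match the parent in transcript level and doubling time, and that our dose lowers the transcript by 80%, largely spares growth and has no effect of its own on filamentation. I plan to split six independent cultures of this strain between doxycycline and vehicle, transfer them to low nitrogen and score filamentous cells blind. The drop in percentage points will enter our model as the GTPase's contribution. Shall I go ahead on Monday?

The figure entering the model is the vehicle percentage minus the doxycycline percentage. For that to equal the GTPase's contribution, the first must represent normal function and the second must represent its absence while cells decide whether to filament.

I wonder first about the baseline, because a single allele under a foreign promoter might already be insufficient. Untreated cells match the parent in transcript and doubling time, but does either show that they filament normally? Growth tolerates an 80% loss of transcript, so it is a poor gauge of this gene's function. A matching average transcript level also cannot show that Tet-off reproduces native regulation as cells starve and elongate. Filamentation requires sustained polarized secretion and could be much more sensitive than budding.

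The vehicle arm might therefore be defective already. If, for illustration, the parent gave 60% filaments, vehicle 20% and doxycycline 5%, the model would receive 15 points for an effect of 55. Nothing in the proposed comparison would expose that. I cannot tell whether this strain has such a defect, but finding out takes only a few more cultures.

My answer is to run on Monday with six cultures of the wild-type parent added, split and scored blind in the same way. Report the gap from parent to untreated strain and the further drop with doxycycline. If the first gap is appreciable, confirm that a native-promoter copy of the gene closes it before attributing it to the GTPase. The model should then receive the whole difference between parent and repressed cells, as a lower bound because a fifth of the transcript remains.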